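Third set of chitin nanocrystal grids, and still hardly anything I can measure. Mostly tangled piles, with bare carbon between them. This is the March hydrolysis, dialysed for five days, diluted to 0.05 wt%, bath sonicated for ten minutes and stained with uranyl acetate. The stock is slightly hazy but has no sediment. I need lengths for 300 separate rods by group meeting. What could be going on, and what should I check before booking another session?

My best bet is that the rods are clumping as they dry on hydrophobic carbon. A hazy stock without sediment is normal.

Glow discharge just before use and dilute to 0.005 to 0.01 wt% in about 1 mM acetic acid. Long dialysis raises the pH, reducing the charge that keeps chitin dispersed. Adsorb 5 µL for a minute, blot, then stain.

The suspension could also contain bundles that survive bath sonication. Probe sonicate on ice for two minutes in pulses, and check whether the DLS size drops. If it stays large at pH 3 to 4, suspect incomplete hydrolysis.

Before booking, check the pH and try AFM on mica, which can also supply your lengths. Then bring grids at three dilutions. Thirty fields with ten separate rods each will do.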